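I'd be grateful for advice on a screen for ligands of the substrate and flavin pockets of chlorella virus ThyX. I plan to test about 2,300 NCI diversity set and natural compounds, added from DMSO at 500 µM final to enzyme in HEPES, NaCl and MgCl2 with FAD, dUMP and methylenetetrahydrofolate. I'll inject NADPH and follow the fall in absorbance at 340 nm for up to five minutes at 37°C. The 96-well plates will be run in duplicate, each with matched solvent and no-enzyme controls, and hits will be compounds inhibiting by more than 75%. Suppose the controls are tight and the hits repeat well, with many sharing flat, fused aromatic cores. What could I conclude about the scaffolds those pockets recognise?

Your screen selects anything that flattens the 340 nm trace, so the question is whether flat aromatics would do that without entering either pocket. They could certainly bind there, since stacking against the flavin is a reasonable way to imitate dUMP. Unfortunately, the same shapes are favoured by two artefacts at this concentration.

The first is absorbance. Many fused aromatics absorb strongly at 340 nm. As a rough estimate, an extinction coefficient of 10,000 per molar per centimetre at 500 µM over a 0.5 cm path adds 2.5 absorbance units, on top of NADPH, FAD and folate. A modest constant offset would leave the slope alone, but this much can take a plate reader beyond its linear range, where stray light makes continuing NADPH consumption look nearly flat. Subtracting a no-enzyme control cannot recover the lost response.

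The second is aggregation or nonspecific binding. At 500 µM in salt-containing buffer without detergent, many flat hydrophobic compounds will exceed their solubility or form colloids that sequester enzyme. Even if only a few percent of the library did this, you would have dozens of false hits, plausibly outnumbering the real ones. Both artefacts repeat well and leave solvent controls tight.

You could therefore conclude only that these scaffolds reproducibly suppress the assay signal. The enrichment probably contains a substantial artefactual share and would not establish what either pocket recognises, though real ligands may be among the hits. Inspect the raw starting absorbances, check that a known NADPH increment is measured correctly in each hit's presence, and retest dose responses at lower concentrations with about 0.01% Triton X-100 and an unrelated enzyme. Confirm survivors by measuring dTMP formation with HPLC or mass spectrometry. Then use competition with dUMP, folate and FAD, or direct binding and structures, to assign pockets before comparing scaffolds.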